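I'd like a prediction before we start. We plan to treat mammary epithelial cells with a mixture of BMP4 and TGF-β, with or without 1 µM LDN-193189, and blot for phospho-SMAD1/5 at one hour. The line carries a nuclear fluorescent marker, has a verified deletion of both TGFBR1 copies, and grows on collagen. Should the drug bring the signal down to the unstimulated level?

You are asking a single inhibitor to silence an output with two inputs. That can fail when one input retains a way around the block, leaving a baseline that reads high.

In ordinary mammary cells, TGF-β does exactly this. LDN-193189 removes the BMP-induced signal but only part of the TGF-β-induced one, possibly because TGFBR1 phosphorylates SMAD1/5 docked on inhibited ACVR1. Whatever the precise mechanism, that remainder needs TGFBR1 activity.

Your cells have no TGFBR1. It is physically absent, so TGF-β cannot produce the remainder, and the induction you see will come from BMP4, which this dose blocks.

Expect a clear band with vehicle, and a signal at or below the unstimulated level with the drug. Go ahead with 1 µM LDN-193189 alone and your usual loading control.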